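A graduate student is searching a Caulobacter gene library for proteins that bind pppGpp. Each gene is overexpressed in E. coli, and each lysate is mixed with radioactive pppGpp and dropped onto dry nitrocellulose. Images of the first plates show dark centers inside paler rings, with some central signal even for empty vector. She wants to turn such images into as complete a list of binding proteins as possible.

Start with the spot. Protein stays at the center, while free ligand spreads across the whole wetted area. The outer ring therefore estimates the free ligand lying within the center:

Fraction bound F = (inner signal − inner area × outer-ring signal per area)/total signal.

Next, consider what contributes to F. With trace probe, F is approximately S/(1 + S), where S sums [protein]/Kd over every binder present. This includes host GTP-binding proteins that accept pppGpp.

Wells are then compared using Z = (F − plate mean)/plate standard deviation. Host binders raise the mean, and overexpressed GTP binders can enlarge the denominator. A selective protein can therefore score too low, and testing specificity only on hits will never recover it.

At a shared site, unlabeled GTP changes the probe's affinity:

Apparent Kd = Kd × (1 + [GTP]/Kd(GTP)).

For a site with Kd(GTP) of 1 µM, 100 µM GTP weakens probe binding about a hundredfold. A selective site barely changes and should stand out. However, real targets that bind both nucleotides fade too, so both conditions are needed.

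1. Pilot empty vector, a GTPase and a known selective binder with and without GTP. Titrate GTP unless the first two fall and the third remains distinct.
2. Allocate every lysate to two passes, with no competitor and with 100 µM GTP, ahead of repeats.
3. Mix 10 µL lysate with 10 µL of roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with or without GTP. After 10 minutes at room temperature, spot about 2 µL.
4. Calculate Z per plate and condition, excluding controls, and advance anything above 2.5 in either.
5. Check raw F, because reduced spread alone lifts Z, then confirm with purified-protein curves and unlabeled competitors.

This background explanation is plausible but has not been tested separately, and the typical gain is unknown. The 100 µM dose is a working value, and resisting it does not prove selectivity at millimolar cellular GTP.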